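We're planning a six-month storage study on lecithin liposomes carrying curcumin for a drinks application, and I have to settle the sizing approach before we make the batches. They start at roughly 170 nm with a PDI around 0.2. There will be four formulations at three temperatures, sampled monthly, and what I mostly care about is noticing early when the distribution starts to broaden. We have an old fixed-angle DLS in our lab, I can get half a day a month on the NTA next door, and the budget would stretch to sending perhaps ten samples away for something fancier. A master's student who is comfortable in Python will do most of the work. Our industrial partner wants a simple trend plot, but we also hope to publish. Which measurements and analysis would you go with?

I'd use your DLS for the trend, since it's sensitive to the first few aggregates, and NTA as supporting evidence.

1. Make three independent batches per formulation if possible, giving 36 samples monthly. Fill a separate vial for each time point, protect from light and control microbial growth. Add weeks one and two at the warmest temperature.
2. Take three DLS readings at 25 °C with a fixed dilution in filtered formulation medium, plus a bead standard each session. Check that the laser is red, because curcumin absorbs blue light and fluoresces.
3. Have the student export the correlograms and apply one fixed cumulant fit. Overlay them on day zero too, since a slow tail is an early warning. Inverted size distributions are too unstable for trending.
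4. Use NTA on six to eight samples monthly, always including each formulation at the warmest temperature, and follow D90 and concentration. To cross-check PDI, take variance over mean squared from an iterative maximum likelihood fit of the tracks. Keep it number-weighted, since converting to intensity with a hollow sphere model for 90° DLS can make broad liposomes look uniform.
5. Spend eight external samples on field-flow fractionation with light scattering, covering each formulation at the start and end, and reserve two for surprises. Choose cryo-TEM instead if distinguishing fusion from aggregation matters more.

Give your partner PDI and Z-average against time, flagging confirmed rises beyond three standard deviations of your baseline day-to-day variation. Record pH and curcumin retention too, as both can deteriorate while size holds steady.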